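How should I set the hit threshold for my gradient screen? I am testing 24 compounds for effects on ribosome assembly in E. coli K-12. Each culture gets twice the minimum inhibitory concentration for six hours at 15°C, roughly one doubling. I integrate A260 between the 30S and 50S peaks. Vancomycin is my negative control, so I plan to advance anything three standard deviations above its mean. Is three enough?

Your negative control spends a whole doubling in vancomycin in the cold. That treatment can itself produce a particle near 40S, inside your integration window, where real 50S precursors also run. It could inflate your threshold and hide inhibitors, while compounds that merely damage cells could pass. Lysis is a possible cause, but evidence is thin, so overlay your vancomycin and vehicle traces and check turbidity and RNA release.

Fix the sampling before choosing a multiplier:

1. Add [14C]-uridine with each drug, and record radioactivity and A260 at about five minutes, one hour and six hours.
2. Include vehicle, vancomycin and chloramphenicol throughout, since translation inhibitors also create abnormal particles.
3. Set the threshold from matched vehicle replicates, at a time before cells lyse or vancomycin develops a peak. Flag peaks that appear only late as possible damage.

Advance compounds whose early particles contain immature rRNA and assembly factors such as DeaD, and whose label enters mature ribosomes after washout with 1000-fold excess unlabeled uridine. Confirm that translation remains intact before calling them direct inhibitors.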